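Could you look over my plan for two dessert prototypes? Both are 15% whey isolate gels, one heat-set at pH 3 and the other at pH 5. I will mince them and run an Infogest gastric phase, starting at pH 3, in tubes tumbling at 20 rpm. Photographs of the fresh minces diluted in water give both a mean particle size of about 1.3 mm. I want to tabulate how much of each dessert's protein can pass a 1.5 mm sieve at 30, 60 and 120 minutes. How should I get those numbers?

Get them by sieving the digests. Your photographs will suggest that the desserts behave alike, but the pH 5 gel passes completely, while the pH 3 gel leaves about a fifth of its nitrogen behind from 30 to 90 minutes. Its fragments may form clumps that pictures of diluted, undigested mince miss, though that explanation is unproven.

1. Measure nitrogen in each fresh mince.
2. Prepare duplicate digests for every time, plus a blank containing only enzyme and fluids. Keep the early times, because the gap closes by 120 minutes.
3. Sieve each digest and rinse with the same small amount of water.
4. Weigh the filtrate and its aliquots promptly, since evaporation slightly inflates the result, and assay nitrogen.
5. Calculate percentage passage as 100 × (total filtrate nitrogen − blank nitrogen) ÷ nitrogen in the mince added.

Now set each value beside the prediction from your photographs. Where they agree, photographs will do for that dessert and time. Where they differ, tabulate the sieve value and state how you mixed and acidified the digest.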